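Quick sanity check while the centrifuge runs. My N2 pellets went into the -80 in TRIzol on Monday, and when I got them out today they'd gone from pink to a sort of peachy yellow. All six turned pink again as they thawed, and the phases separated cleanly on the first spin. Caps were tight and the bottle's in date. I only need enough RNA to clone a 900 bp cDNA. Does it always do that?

Yes, that's normal. TRIzol commonly turns peachy or yellowish when frozen at -80 and goes pink again on thawing. It's a reversible change in the dye's appearance and doesn't mean the RNA has suffered. With the colour back and clean phase separation, carry on.

Take the aqueous layer, leaving a little behind to avoid the interphase, and precipitate as usual. If the worm pellets were small, add 10 to 20 µg of glycogen before the isopropanol so you can see the RNA pellet. About 0.5 to 1 µg of total RNA in an oligo(dT)-primed reaction is usually plenty for cloning a 900 bp cDNA.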